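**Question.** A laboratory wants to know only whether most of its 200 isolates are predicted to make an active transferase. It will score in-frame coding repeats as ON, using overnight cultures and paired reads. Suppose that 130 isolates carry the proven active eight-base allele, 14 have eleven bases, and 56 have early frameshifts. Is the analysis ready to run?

**Model answer.** The score substitutes a prerequisite for the function itself, and so can overcount whenever something further goes wrong. In one phosphorylcholine transferase, an eleven-base tract keeps the frame but adds a glycine, and no modification is detectable. The 14 isolates here might be inactive too.

To mislead this laboratory, however, the doubtful isolates would have to carry the total across one half. If all of them work, the predicted fraction is 144/200, or 72%. If none does, it is 130/200, or 65%.

The proven allele supplies a majority by itself, so assaying the others could not change the answer. Run the analysis as planned, and report that most isolates are predicted ON.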